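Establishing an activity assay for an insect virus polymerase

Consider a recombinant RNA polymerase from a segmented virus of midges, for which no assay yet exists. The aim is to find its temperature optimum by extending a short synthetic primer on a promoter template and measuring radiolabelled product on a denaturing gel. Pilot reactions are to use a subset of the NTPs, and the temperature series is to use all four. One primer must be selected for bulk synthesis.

Before placing the bulk order, compare primers with two and three template-matching bases in both partial and complete nucleotide mixes. A successful pilot in a partial mix does not guarantee product in the complete one.

Tilapia Lake Virus polymerase shows why. On its segment 9 promoter, an uncapped three-match primer extends faintly with ATP and UTP and yields nothing detectable when CTP is also supplied. The two-match primer, ending in two Cs, works in each mix. CTP binds at the active site's +1 position and may well outcompete a poorly seated primer, but this has not been demonstrated. The observation is repeatable, though qualitative and confined to one primer pair. Whether the midge virus enzyme behaves similarly is unknown, so test it as follows.

1. Obtain small amounts of two primers that differ only by the third matching base at the 3′ end.
2. Identify the nucleotide that pairs with the template base at +1. If the template's position in the active site is unknown, treat this assignment as provisional.
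3. Choose a partial mix that lacks this nucleotide but allows both primers to extend. Check that each will incorporate the labelled nucleotide before it stalls.
4. Set up each primer in the partial mix, in that mix with increasing amounts of the missing nucleotide, and in the complete mix. Hold enzyme, template, primer concentration, label and time constant.
5. Run all the reactions on one gel.
6. Compare the total extended product in each lane. This matters because a stalled band can vanish simply by growing longer, and following that band alone would make a good primer seem to fail.

If both primers keep giving product, order either for the temperature series. If only the three-match primer loses its product, order the one with two matches.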